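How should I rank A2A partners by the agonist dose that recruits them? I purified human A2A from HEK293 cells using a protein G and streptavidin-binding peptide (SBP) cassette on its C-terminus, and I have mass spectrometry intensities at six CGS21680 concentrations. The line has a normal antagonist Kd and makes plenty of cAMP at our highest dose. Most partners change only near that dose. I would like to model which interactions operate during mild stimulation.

Each intensity reflects agonist binding, the tagged receptor's engagement of cytoplasmic proteins, and recovery during purification. Your cassette sits where that engagement happens. Despite the length of the A2A tail, expect it to raise the cAMP EC50 around 20-fold, probably through weaker Gs coupling. Neither antagonist Kd nor one saturating dose would reveal this, so your model could wrongly exclude partners from mild stimulation. Dividing the doses by 20 will not help, because partners need not shift equally.

Rebuild with the two protein G domains, TEV site and SBP ahead of the full receptor. Its short N-terminus tolerates this despite lacking a signal peptide. Compare full cAMP curves from about three clones with untagged lines of similar Bmax. Once EC50(tagged)/EC50(untagged) is near one and the maxima agree, repeat your purifications with untransfected controls, and rank partners by their fitted half-maximal doses.

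Check surface expression too, since chaperones may come from immature receptor. Confirm key partners with untagged receptor, because normal cAMP does not validate every interaction.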